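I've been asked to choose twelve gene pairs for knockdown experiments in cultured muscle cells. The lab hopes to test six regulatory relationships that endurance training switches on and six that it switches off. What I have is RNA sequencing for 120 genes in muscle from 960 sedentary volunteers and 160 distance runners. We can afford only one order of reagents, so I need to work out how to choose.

A network search detects more weak edges when it has more observations. If I picked pairs from one graph per group, I could spend reagents on supposedly switched-off links that runners still have. Yet reducing everything to 160 people would hide real sedentary-only links, and that loss usually outweighs the bias removed. The two halves of my order need different resampling.

1. I'll simulate network pairs with 960 and 160 observations, using plausible densities, effect sizes and distributions. I'll run the scoring below with both PC and FGES, calculating AUROC and precision-recall area in each direction, for adjacencies and oriented edges. That lets me choose an algorithm and cutoffs that maximize F1.

2. On the real data, I'll repeatedly draw 160 runners with replacement and fit a graph each time. The fraction containing an edge is fR.

3. For switched-off candidates, I'll do the same with draws of 960 sedentary volunteers, with replacement, to get fFull. I'll rank by fFull − fR, keeping all the power of the big group.

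4. For switched-on candidates, I'll repeatedly draw 160 sedentary volunteers without replacement to get fMatched, then rank by fR − fMatched. This tends to reduce what I subtract and takes nothing from the runners, so AUROC should be as good or better.

5. With only six switched-on slots, precision matters, and matching doesn't reliably improve it. I'll also try fR − fFull and let the simulated precision-recall results settle that list.

6. I'll order up to six top pairs that clear the cutoff in each direction.

My handover should say that these scores are heuristic and that a weak shared link could still reach the switched-off list. Support comes mostly from sparse linear Gaussian networks. Hidden confounding, such as by diet, and links that merely change strength remain untested. If the lab can collect more biopsies, I'll ask for runners first.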